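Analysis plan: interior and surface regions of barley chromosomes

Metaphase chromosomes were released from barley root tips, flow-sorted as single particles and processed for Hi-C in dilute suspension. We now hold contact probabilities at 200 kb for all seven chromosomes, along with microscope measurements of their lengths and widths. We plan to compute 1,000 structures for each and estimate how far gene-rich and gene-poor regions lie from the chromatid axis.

Discarding weak interchromosomal signal causes trouble in models of intact nuclei, where many rare encounters jointly establish each chromosome's location. Our chromosomes were separate particles when ligation took place. Reads joining different chromosomes therefore reflect background, such as chance ligation or mismapping, and have no bearing on distance from a chromatid's own axis. We will remove them as usual.

Each chromosome's internal map will be normalized after unreliable bins are masked. We will then apply our standard intrachromosomal threshold and introduce restraints in order of decreasing probability, alternating their assignment with coordinate refinement until the fit settles.

For every structure, we will trace the axis and calculate each bin's distance from it. Independent runs will show whether any difference between gene-rich and gene-poor regions is reproducible. Lengths and widths will be withheld from fitting to check overall shape, although confirming the depth of particular regions would require imaging them. No calibration of an interchromosomal threshold is needed.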